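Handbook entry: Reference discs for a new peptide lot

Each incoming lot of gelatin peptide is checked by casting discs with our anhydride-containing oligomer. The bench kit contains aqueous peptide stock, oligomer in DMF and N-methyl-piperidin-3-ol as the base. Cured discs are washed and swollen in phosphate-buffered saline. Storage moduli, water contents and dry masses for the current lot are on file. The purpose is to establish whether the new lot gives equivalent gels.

Use the ordinary procedure of combining all three stocks and vortexing briefly. Order of addition becomes important when concentrated K₂HPO₄ is the base, because it precipitates the peptide and must be mixed with it until clear before any oligomer goes in. The base in this kit is N-methyl-piperidin-3-ol, and phosphate reaches the discs only as a dilute wash after curing. A separate clearing step is therefore unnecessary.

1. Prepare stocks of the new and current peptide lots at the same concentration. Casting both on one day keeps changes in the other reagents from being mistaken for a lot difference.
2. Label the moulds and set the pipettes beforehand. With this base, the mixture gels within a few minutes at room temperature.
3. Combine peptide, base and oligomer in one tube at the usual amounts, and start the timer. Measure the base carefully, because it keeps the amines unprotonated and able to react.
4. Vortex briefly, for the same time in every tube. There is no precipitate to dissolve, so the liquids only need blending.
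5. Fill the moulds at once, since moving a partly set mixture damages the developing network.
6. Cure all discs for the same time at the same temperature. A disc that has stopped flowing is not necessarily fully cured.
7. Wash the discs and let them swell to constant mass in the buffered saline. This removes DMF, base and unbound material.
8. Measure swollen storage modulus and wet mass, then dry and reweigh the discs to obtain water content. Correct the dry mass for buffer salts, which would otherwise count as network.
9. Compare the two lots with each other and with the filed values. Accept the new lot if it falls within the normal batch variation, and repeat the casting before rejecting it, to rule out a pipetting error.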